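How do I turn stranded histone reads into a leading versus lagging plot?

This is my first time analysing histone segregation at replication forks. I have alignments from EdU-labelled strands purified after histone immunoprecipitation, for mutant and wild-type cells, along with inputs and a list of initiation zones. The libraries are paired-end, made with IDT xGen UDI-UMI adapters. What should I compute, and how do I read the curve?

Reverse the usual subtraction and compute **(R − F)/(R + F)**, where R is signal from fragments with read 1 on the reverse strand and F is its forward counterpart. SCAR-seq with that kit is said to sequence the complement of the captured strand. Copying (F − R)/(F + R) from another protocol would give a convincing curve with leading and lagging interchanged. Inspect any borrowed pipeline too, because two corrections cancel.

Next, anchor the direction with a known sample made and analysed like yours. Parental H4K20me2 goes strongly to the leading strand in MCM2-2A cells. This matters because the source for the adapter behaviour is a methods note relaying the manufacturer's word, with no mechanism given, so it should not be generalised to other UMI kits. A symmetric wild type cannot settle orientation.

For the plot, try 1 kb windows in counts per million, smoothed over 30 windows each way. Subtract stranded input, clip at zero and omit windows with both strands below 0.3. Averaged across initiation zones, leading bias dips on the left and peaks on the right.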